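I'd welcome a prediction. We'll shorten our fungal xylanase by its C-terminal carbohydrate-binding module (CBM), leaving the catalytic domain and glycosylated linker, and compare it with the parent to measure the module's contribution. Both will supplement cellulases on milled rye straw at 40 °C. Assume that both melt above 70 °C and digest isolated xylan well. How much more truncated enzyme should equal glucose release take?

Unfolding would be the standard worry, but a thirty-degree margin answers it.

My concern is that you're disrupting an accessory region without clearing it away, and what survives can inhibit the rest. Geneticists meet this when a small substitution silences an enhancer that tolerates losing the whole surrounding stretch, possibly because a broken protein complex interferes.

So you'll probably need more enzyme, though I can't say how much, and some of the gap may be wrongly credited to the CBM. A stranded glycosylated linker can raise the dose needed on straw severalfold over the bare domain's, despite good activity on xylan.

Experience varies among groups, so check with a third construct lacking the linker. Leave a few residues after the last catalytic helix, since a flush cut may weaken the fold. Titrate all three by moles, and take the bare-domain to full-length ratio of equal-yield doses as the net benefit of module and linker.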